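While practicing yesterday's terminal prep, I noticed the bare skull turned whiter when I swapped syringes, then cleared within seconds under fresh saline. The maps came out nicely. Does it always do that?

Yes, that's normal. The skull almost certainly started to dry while you swapped syringes. As water leaves the bone surface, air takes its place and scatters more light, so the bone looks white. Saline fills those spaces again and restores the translucency. Since it cleared within seconds and the maps were good, there's no reason to doubt yesterday's prep.

Bare mouse skull does this whenever it dries, and faster under a warm lamp or in a draft. It mainly matters during acquisition, when the change in brightness can be much larger than your signal. Any of these will keep it steady:

- For most terminal sessions, I'd build a low well of petroleum jelly or dental cement, fill it with warm saline and lay a coverslip on top. Dry the bone under the rim first so that it seals.
- If the fluid ripples or leaks, use about 1.5 percent low-melting-point agarose in saline under the coverslip, cooled to around 37 °C before it touches the skull.
- For long recordings through intact bone, a thin layer of silicone oil on the freshly moistened and blotted skull works well because it doesn't evaporate.

If topping up by hand suits you, carry on, and just keep a second filled syringe within reach. Add saline between runs, since changing the fluid depth shifts both focus and brightness. Give the bone a few minutes to settle after wetting before you set the exposure and take your reference vessel image.

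Should a patch ever stay white under saline, look for leftover periosteum or a smear of glue and gently scrape it away. Whitening that clears as yours did needs only another drop.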